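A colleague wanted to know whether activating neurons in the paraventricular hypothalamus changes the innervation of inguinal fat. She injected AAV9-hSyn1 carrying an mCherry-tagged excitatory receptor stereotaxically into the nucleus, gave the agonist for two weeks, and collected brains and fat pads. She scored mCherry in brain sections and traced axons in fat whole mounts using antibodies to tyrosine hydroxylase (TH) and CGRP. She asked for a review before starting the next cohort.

The design can stand. The hSyn1 promoter is a concern when systemic AAV9 must label the axons inside inguinal fat, where it can miss TH-positive and CGRP-positive fibres and EF1α is the better choice. Reports on that differ between labs, so anyone attempting it should co-stain a pilot. Here, however, the virus only needs to express in brain neurons at the injection site, where hSyn1 works well, and antibodies reveal the fat axons independently. She should keep her vector, confirm placement in each brain, and compare with mCherry-only controls given the same agonist.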